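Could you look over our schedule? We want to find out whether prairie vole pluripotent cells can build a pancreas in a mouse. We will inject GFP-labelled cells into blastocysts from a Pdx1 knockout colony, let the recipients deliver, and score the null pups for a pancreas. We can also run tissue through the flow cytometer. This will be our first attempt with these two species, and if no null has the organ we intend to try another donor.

Before you settle on birth, find out whether rescued embryos get that far. Newborns can only tell you about levels of vole contribution that allow survival to term.

Rat kidneys in Osr1-null mice show how this can mislead. The organ appears only above roughly 30–40% rat cells in the tail, yet embryos rich in rat cells are lost after E14.5 at the latest. The deaths may come from heart defects associated with the rat cells, or perhaps in part from the host mutation. Someone looking only at pups could miss every success. Your species and organ may behave quite differently, so establish your own numbers as follows.

1. Dissect a few litters soon after the pancreas becomes easy to identify in normal littermates, and one or two near term.
2. Record heartbeat, host genotype and pancreas formation for every embryo, and count resorptions. Use a genotyping assay that distinguishes mouse from vole alleles.
3. Measure the GFP-positive fraction by flow cytometry in tail and another tissue. In non-null chimeras, check which better follows contribution to the pancreas.
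4. Plot pancreas formation against vole contribution, separately for each genotype and age. Include uninjected nulls so that a residual bud is not mistaken for rescue.
5. Confirm the origin of any rescued tissue with species-specific RT-qPCR.
6. Compare the ages. If strong chimeras with a pancreas appear early and are missing later, keep the early endpoint. If all the nulls are weak chimeras without the organ, the question is still open and you need embryos with more vole cells.

Assign your first transfers to these timed dissections, and let later recipients deliver only if you find rescued nulls alive near term.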